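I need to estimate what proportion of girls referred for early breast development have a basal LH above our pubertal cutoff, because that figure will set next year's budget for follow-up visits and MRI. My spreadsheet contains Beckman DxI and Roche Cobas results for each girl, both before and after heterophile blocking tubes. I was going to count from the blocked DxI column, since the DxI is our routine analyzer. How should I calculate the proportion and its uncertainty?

Change columns first, or you risk overbudgeting. Blocking can spuriously multiply DxI LH by anything from two to about forty in a substantial minority of sera, carrying prepubertal girls over your cutoff while most other values scarcely move.

Calculate blocked/unblocked for every girl on each analyzer. A DxI increase with a steady Cobas result indicates a likely tube effect. Classify from untreated values using assay-appropriate cutoffs, and investigate girls whose untreated results disagree. Then divide positives by the total and attach a Wilson 95% interval, showing how unresolved cases would alter the estimate.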